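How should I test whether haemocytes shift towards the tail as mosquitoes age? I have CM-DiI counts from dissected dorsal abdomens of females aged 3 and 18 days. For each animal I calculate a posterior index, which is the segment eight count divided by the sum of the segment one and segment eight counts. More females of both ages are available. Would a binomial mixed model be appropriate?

That model could work, with allowance for overdispersion, but first recollect the counts from intact females. Detaching an abdomen ruptures flight muscle beside segment one. The ruptured fibres absorb CM-DiI and obscure haemocytes there, whereas segment eight counts are much the same either way. Your denominator is therefore probably too small, which inflates the index. Nothing guarantees an equal bias at both ages.

Label fresh females, incubate them alive for 20 minutes at 27°C and cold-anaesthetise them. Lay each back upwards with the wings parted and the thorax uncompressed. Immediately count both segments through the cuticle, keeping boundaries constant, and fit your model to those numbers.

Check cell visibility at each age too. Differences in pigment or autofluorescence could imitate redistribution even in whole animals.

To judge your old data, dissect some of these same females and recount. Work out intact minus dissected for each segment in each animal, and look for muscle that has lit up. This estimates your own loss, for which there is no standard multiplier.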